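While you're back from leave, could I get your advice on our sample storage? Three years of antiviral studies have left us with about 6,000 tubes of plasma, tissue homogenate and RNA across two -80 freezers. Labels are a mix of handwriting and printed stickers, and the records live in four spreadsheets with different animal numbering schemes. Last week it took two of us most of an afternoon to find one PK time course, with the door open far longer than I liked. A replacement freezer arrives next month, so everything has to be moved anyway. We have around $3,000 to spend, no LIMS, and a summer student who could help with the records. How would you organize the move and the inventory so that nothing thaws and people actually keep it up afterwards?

Move whole boxes first and inventory afterward. Beforehand, have the student merge the spreadsheets into one, with a row per tube, a unique ID, study, original animal number and box position. Spend roughly $1,500 on racks and boxes, $1,000 on a cryolabel printer, frozen-surface labels and a scanner, and the rest on dry ice.

Let the new freezer hold temperature for 48 hours and test its alarm. Transfer one rack at a time on dry ice, numbering boxes and recording locations, and keep the old freezer running as backup.

Then work in pairs to photograph and sort each box on dry ice, active studies first, keeping original labels visible and setting ambiguous tubes aside.

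To make it last, name one owner, print labels from the inventory before each study, and spot-check five boxes monthly.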